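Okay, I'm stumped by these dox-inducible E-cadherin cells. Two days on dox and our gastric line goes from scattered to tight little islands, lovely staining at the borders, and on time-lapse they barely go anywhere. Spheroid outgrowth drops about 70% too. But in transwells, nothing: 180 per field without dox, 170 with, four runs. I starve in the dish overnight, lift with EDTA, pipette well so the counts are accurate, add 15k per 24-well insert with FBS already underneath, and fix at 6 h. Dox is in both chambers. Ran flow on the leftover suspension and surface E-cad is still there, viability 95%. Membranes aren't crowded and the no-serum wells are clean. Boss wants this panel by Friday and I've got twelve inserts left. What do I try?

Let them form junctions on the filter before you add the gradient. Your time-lapse and spheroids both involve cells in contact, but your transwell starts with sparse single cells, which can cross before E-cadherin has anything to bind.

Pretreat with dox for two days as usual, then seed about 50k per insert with the same low-serum medium above and below, keeping dox in both chambers for the induced cells. Leave them overnight, which doubles as the starvation, then move the inserts over FBS and fix at 6 h. If Friday is tight, count that night as the end of the induction.

I'd use six inserts per condition: three over FBS, one without serum, and two fixed when the gradient starts, so you can subtract overnight crossing. Leave one of those two unswabbed and stain for E-cadherin to confirm that junctions formed on top. Seed an ordinary well at the same density per area too, so you can check for islands before starting.

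If they won't form islands in low serum, give them a few hours in complete medium on both sides, then rinse the top and switch it to serum-free. If junctions form and the counts still match, give your boss the spheroid and tracking data as the panel, and report that transwell migration was unchanged.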